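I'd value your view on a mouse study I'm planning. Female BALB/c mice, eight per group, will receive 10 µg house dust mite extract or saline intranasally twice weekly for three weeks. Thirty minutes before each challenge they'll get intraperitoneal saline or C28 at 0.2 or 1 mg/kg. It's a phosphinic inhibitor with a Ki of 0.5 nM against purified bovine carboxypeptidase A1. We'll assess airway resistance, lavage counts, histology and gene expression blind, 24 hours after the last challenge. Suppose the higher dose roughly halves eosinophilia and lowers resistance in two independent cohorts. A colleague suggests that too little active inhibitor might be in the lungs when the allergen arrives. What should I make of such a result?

Let me think about how much drug there would be. Assuming a molecular weight of around 500, 1 mg/kg is about 2 µmol/kg, or very roughly a few micromolar if spread through body water. That is thousands of times the Ki you quote. Phosphinic compounds are polar and can clear quickly, and potency against the mouse target may differ, but that leaves a generous margin, and thirty minutes is a reasonable interval for intraperitoneal absorption.

Now, which way would poor delivery push the result? It would make treated mice resemble the saline-treated, allergen-challenged controls. That could explain a negative experiment, or a weak response at 0.2 mg/kg, but it couldn't produce halved eosinophilia and lower resistance in two blinded cohorts. Lung concentrations would help you optimise dosing or establish which enzyme is responsible, but the efficacy finding doesn't depend on them.

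I would take the result at face value: C28 at 1 mg/kg, given before each challenge, reduces allergic airway inflammation and airway resistance in this model.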